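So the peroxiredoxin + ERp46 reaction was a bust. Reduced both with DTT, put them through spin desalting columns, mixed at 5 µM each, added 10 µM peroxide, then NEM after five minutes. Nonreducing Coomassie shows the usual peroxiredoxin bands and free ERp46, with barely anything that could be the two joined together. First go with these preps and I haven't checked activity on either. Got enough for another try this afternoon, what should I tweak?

My best bet is that the complex formed and resolved long before you added NEM. Assuming your ERp46 is wild type, the second cysteine of each active site quickly breaks the mixed disulfide, and 10 µM peroxide should be gone within seconds. Today, quench earlier and with acid.

Keep the concentrations the same, work on ice, and take samples before peroxide and at about 5, 15, 30 and 120 seconds. Pipette each into waiting cold TCA, 10 to 20% final, since NEM alone can lose the race against disulfide exchange. Leave on ice for 20 minutes, spin, wash with cold acetone, and dissolve in nonreducing SDS buffer at pH 6.8 with 40 mM NEM. Allow about 20 µL of reaction per lane, and don't overdry the pellets.

Run each protein alone, with and without peroxide, and keep some of the mixture for a reducing lane. A real adduct needs both proteins and disappears with DTT. ERp46 can run close to the peroxiredoxin dimer, so blot if the bands are ambiguous.

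Those controls also test the next suspects, DTT carryover and a poor prep. A typical two-cysteine peroxiredoxin should go from monomer to dimer with peroxide. If it stays monomeric, desalt again, since just 0.1% carryover from 10 mM DTT matches your peroxide, and use freshly diluted peroxide. Continued failure suggests inactive or hyperoxidized protein. If it starts as dimer, reduce it again and use it immediately after desalting. To check ERp46, dissolve duplicate pellets with AMS or PEG-maleimide instead of NEM. Losing the shift only when both peroxiredoxin and peroxide are present means transfer is working.

Even early samples may give only a faint band. Treat it as a lower bound, since a second cysteine that escapes NEM may still break the bond in SDS. If you need usable amounts, make ERp46 with the second cysteine of all three active sites changed to alanine, and save some peroxiredoxin for that.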